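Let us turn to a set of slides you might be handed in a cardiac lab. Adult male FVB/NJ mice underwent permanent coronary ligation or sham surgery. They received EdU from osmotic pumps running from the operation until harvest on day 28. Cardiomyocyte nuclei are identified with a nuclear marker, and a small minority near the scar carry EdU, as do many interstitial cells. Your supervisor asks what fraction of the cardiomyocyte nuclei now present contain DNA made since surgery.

The usual approach is to take the labeled fraction at face value, and its weakness is that EdU records only what happens while it is available. That becomes serious when mice like these get a few injections in the first week. Their cardiomyocytes are busiest making DNA around days 12–15, so such a count can fall short of the peak by a factor of ten or more.

Now look at how our animals were dosed. The pumps ran for all four weeks. Label was present before, during and after the expected rise, so there is no missed window to worry about, even if the rise came a few days early or late.

We therefore count in the ordinary way. In each heart, divide the EdU-positive cardiomyocyte nuclei by all cardiomyocyte nuclei and multiply by 100. Do this separately for infarct, border and remote tissue, and compare the ligated animals with the shams. You can give your supervisor those figures as cumulative labeling over 28 days, with no timing correction or extra cohort.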